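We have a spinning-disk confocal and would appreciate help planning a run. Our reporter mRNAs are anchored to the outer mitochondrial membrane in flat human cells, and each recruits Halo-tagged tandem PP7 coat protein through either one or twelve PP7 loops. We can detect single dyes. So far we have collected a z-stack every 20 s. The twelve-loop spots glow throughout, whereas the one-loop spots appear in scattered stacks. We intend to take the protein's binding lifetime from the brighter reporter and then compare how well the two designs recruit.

Take the lifetime from the one-loop reporter, and give up the stacks for a single fast plane. Tandem PP7 coat protein can turn over on a loop within seconds in cells, even though it binds with nanomolar affinity in vitro. Twelve loops can glow continuously because visits overlap, so that glow cannot time any one molecule. Scattered detections on one loop are what brief, repeated visits look like at 20 s intervals.

Begin with the kinetics.

1. Choose a thin region where RNAs stay in focus, and label with roughly 1 nM Halo ligand.
2. Acquire 100 ms protein exposures about three times per second while following the RNA. After a pilot, make sure the interval is no more than about a tenth of the mean dwell.
3. Mark arrivals and departures with little or no gap filling. Fit the visit lengths, accounting for events too short to detect. Treat a visit as censored if the RNA drifts out of focus or the movie ends.
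4. Vary the excitation power, since bleaching would shorten visits as power rises. Also try a loop with about tenfold lower affinity, which should shorten them. If both controls behave and the RNA is still visible, a lost spot indicates unbinding.

Then compare recruitment in separate dishes.

5. Label with roughly 100 nM ligand. Record for 5 min at 2 s intervals, using 500 ms for protein and 300 ms for RNA.
6. Score each RNA as positive after any colocalisation of 8 s or longer, and report fractions for cells with more than 15 RNAs. Use this threshold only for recruitment. Include a reporter without loops to measure chance overlap in your thicker optical section.

Expect more positives with twelve loops, but do not assume twelve times the brightness. The guide value of about 3.6 s applies to one construct at the plasma membrane, so rely on your pilot for mitochondria.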